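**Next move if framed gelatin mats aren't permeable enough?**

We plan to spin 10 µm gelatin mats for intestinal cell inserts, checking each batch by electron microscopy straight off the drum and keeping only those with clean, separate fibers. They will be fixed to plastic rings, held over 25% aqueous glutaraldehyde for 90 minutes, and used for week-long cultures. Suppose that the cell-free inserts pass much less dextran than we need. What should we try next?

**Best answer**

Most people would blame the spinning, but your screening rules out a mat that starts with no pores.

That inspection, though, comes before a step that can reshape the sample. Soluble strands in air laden with their solvent become tacky and run together unless they are fixed first. Your glutaraldehyde solution is mostly water, and rings only hold the edges, so I'd suspect fusion in the chamber. Retuning the spinner could waste weeks, and a milder treatment would cost you stability.

Image a treated mat. If it has fused, keep the crosslinking conditions and change what the gelatin sits on. Spin about 175 µm of polyvinylpyrrolidone (PVP) fibers, deposit the gelatin on them, and put both in the chamber together. The PVP probably takes up the moisture, and the gelatin remains fibrous with no detectable thickening. You'll see a film on the underside, which is normal and still soluble.

Clamp the stack before wetting it, dissolve the PVP, then quench and wash. Repeat the dextran test beside a ring-mounted bare mat to learn how much you have gained.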